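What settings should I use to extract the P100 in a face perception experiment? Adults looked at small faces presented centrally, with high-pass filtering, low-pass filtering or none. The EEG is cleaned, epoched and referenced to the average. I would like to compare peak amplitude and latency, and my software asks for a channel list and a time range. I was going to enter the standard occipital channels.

Enter PO7 and PO8 for every condition, but look at the waveforms before you export. With stimuli like yours, the high-pass trace can have a trough where the others have their P100, probably because fine detail evokes an overlapping early negativity. This can affect O1 and O2 as well as Oz, so removing the midline channel won't solve it.

It may not happen in your setup, as reports conflict. Check by overlaying the three condition averages at each of those five channels and viewing their topographies around 100 ms. A channel qualifies only if all three peak positively. Don't rely on a collapsed waveform, where the trough can disappear.

For the time range, 60 to 140 ms is a starting point. Depending on the lab, the high-pass peak comes sooner or later and is bigger or smaller, so expect no particular pattern. Request the highest local peak at each channel in each person's condition averages. If picks pile up at 140 ms, lengthen the range for everything and rerun. Finally, mark missing peaks and make sure the rest precede the N170.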